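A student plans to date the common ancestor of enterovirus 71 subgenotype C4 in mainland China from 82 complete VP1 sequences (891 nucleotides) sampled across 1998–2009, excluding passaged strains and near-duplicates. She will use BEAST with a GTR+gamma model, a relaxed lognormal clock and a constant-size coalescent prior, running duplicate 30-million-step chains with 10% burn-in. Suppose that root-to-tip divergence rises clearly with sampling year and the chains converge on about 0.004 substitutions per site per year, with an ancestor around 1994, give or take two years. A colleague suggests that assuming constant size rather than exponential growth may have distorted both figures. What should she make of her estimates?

The coalescent prior expresses expectations about how branching times are spaced, so the colleague's suggestion is reasonable in principle. A constant-size prior tends to allow longer branches near the root than a growth prior does. If C4 was expanding, this could make the ancestor somewhat too old and the rate slightly too low.

For that to change the conclusion, however, the sequences would have to say little about time, leaving the prior to decide. Here they say a good deal. At 0.004 substitutions per site per year, an 891-nucleotide gene gains roughly 3.6 substitutions a year, or about 40 along a lineage spanning the eleven-year sampling window. The clear rise in root-to-tip divergence indicates that this accumulation is measurable, and 82 dated sequences are available to calibrate it.

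The extrapolation is also short. The ancestor lies only about four years before the earliest samples, so moving it by several years would require a large change in rate or in the length of the deepest branches, both of which the data constrain. Switching to exponential growth would probably shift the date by roughly a year or less, within her stated uncertainty, and barely alter the rate.

Her estimates stand. She can report that C4 VP1 evolves at about 0.004 substitutions per site per year, and that the sampled mainland Chinese viruses share an ancestor around 1994, roughly between 1992 and 1996.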